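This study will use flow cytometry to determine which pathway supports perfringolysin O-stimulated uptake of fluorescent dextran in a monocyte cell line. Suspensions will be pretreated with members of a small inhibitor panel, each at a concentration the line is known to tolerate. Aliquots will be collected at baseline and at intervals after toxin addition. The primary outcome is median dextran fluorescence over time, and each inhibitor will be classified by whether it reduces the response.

The conventional analysis compares inhibitors at one sublytic toxin dose, which overlooks the possibility that a drug and the toxin cause injury together and obscure inhibition. This has not been established for our system, so we will assess it directly.

Each inhibitor will be tested across a descending toxin series with vehicle, drug-only, toxin-only and combination tubes. Propidium iodide-positive cells will be divided by total cells throughout uptake, before any viability gating.

A dose will qualify only if uptake is stimulated, permeabilization is below about 5%, and the drug adds no damage. Sensitization will trigger retesting with less toxin at matched cytotoxicity. Drugs without a qualifying dose will be replaced.

Fluorescence will be divided by baseline and then by the equivalent ratio for the matching toxin-free tube. Areas under these curves will be compared within runs.

Failure to inhibit at damaging doses will be classified as uninterpretable. Dextran uptake will be called independent of a pathway only when several unrelated, demonstrably active perturbations fail across qualifying doses.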